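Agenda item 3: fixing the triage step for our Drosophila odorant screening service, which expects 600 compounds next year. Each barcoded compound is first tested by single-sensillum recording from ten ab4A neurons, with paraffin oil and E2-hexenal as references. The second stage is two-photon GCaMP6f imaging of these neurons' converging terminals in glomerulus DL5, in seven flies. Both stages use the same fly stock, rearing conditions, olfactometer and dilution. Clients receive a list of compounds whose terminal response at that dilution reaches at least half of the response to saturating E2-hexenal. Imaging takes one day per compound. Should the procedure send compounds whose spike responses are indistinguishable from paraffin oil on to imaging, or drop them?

Your first stage records spikes, while your clients are buying a statement about terminal calcium, so the issue is whether the latter could be large when the former looks like solvent. Convergence is the obvious candidate, since weak input from many receptor neurons can drive a projection neuron strongly. But you are imaging the receptor neurons' own terminals. Their fractional fluorescence change is roughly an average across axons, so pooling improves precision without turning a tiny response in each into a large one overall.

The conversion from spikes to fluorescence is nonlinear, and half-maximal fluorescence may need well under half-maximal firing. It should still require a substantial rate increase, which ten recordings would readily separate from paraffin oil. A few extra spikes per second could escape detection, but your reporting threshold is half of the saturating E2-hexenal response, far above that range.

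Local circuitry could alter calcium independently of antennal firing. However, the main lateral influence on these terminals is presynaptic inhibition, which would make some spike-positive compounds fail imaging. That justifies your second stage without rescuing the negatives. Lateral excitation strong enough to half-saturate otherwise undriven terminals is implausible. So is a hidden responsive subset, because ab4A neurons share a receptor, and ten cells would rarely miss a group large enough to carry that signal.

Differences in dose or animal state could break the correspondence, but you have matched stock, rearing, olfactometer and dilution. The E2-hexenal reference already exposes a dead preparation or failed delivery. Each negative sent onward would therefore cost a day with very little prospect of changing the list.

Drop compounds whose spike responses are indistinguishable from paraffin oil. I am confident that this triage is sound for the threshold and dilution you report.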